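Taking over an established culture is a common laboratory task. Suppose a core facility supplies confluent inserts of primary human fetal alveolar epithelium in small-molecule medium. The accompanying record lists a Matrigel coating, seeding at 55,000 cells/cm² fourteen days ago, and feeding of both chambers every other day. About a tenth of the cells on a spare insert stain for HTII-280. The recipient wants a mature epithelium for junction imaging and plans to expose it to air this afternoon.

The plan is sound. Lifting a confluent fetal alveolar culture costs type II cells when the sheet has only just closed, around day 3. At that stage it is mainly type I-like, and the type II population, which builds up better under liquid, has yet to accumulate. These inserts have had medium on both sides for fourteen days, so that growth has already taken place, as the staining confirms. Further waiting offers no advantage, because the population tends to decline during a third submerged week.

Proceed with an ordinary airlift. Aspirate the apical medium without touching the cells, and replace the basal medium with the same formulation used by the facility. Feed from below every two to three days, removing any liquid that collects on top.

After seven to fourteen days in air, fix the inserts and stain for a junction protein such as ZO-1. The layer should be more compact, with better-defined junctions. Include HTII-280 and a nuclear stain, and report the type II percentage as 100 × positive cells / total nuclei.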